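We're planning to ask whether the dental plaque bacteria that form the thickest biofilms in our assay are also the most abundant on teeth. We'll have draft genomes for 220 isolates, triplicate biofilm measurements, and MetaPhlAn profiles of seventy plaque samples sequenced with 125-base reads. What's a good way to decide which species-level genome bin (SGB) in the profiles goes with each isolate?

What you need to know is what a detector will call a known specimen. Identifying the specimen independently doesn't quite answer that, because a detector responds only to the features it was built to see.

MetaPhlAn sees marker genes. With gut isolates, its answer can differ from the nearest SGB by average nucleotide identity (ANI) across a whole bin, even using the corresponding database. I'd suspect this in plaque too, though I can't say how often. If it happens, a strong biofilm former that dominates teeth could look rare or missing.

You can settle it by showing the profiler your genomes. Obtain preliminary ANI labels, bearing in mind that the cutoffs of 94% identity and 30% aligned fraction come from gut work. Then simulate 125-base reads at tenfold coverage from each of the 220, and run them with the plaque samples' version, database and settings. Each should give one dominant SGB, and several substantial hits suggest contamination or ambiguous markers. Where a bin consistently comes back under another label, use that label, and where it divides, decide for each isolate. Genomes that fall short on ANI should also take the profiler's assignment, if there is one, before you attach the biofilm measurements.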